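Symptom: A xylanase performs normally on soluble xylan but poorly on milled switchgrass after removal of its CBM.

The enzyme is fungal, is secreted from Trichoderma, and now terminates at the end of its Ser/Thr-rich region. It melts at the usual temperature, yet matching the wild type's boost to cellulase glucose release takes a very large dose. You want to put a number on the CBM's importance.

Compare both existing proteins with a linker-free catalytic domain before assigning the loss to the CBM. Residual glycosylated linker can impair performance on biomass while leaving stability and soluble activity intact, magnifying the apparent benefit as much as severalfold.

Fix: Using the same host, terminate the new construct a few residues beyond the last modeled catalytic helix, before the Ser/Thr-rich region. Closer trimming risks instability, so measure melting temperatures, extend the construct if necessary, and work well below the lowest. Titrate all three by moles over a hundredfold range or more into fixed cellulases. Read off the doses giving equal glucose at the same time, using several targets and estimating errors.

Interpretation: Linker-free dose divided by wild-type dose is the net benefit of the CBM with its linker. Linker-bearing dose divided by linker-free dose is the linker effect. Report both, putting the net benefit first if the linker effect clearly exceeds one.

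Limits: Reports conflict, and your linker may be neutral or useful. Verify the ratios at your working solids content.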